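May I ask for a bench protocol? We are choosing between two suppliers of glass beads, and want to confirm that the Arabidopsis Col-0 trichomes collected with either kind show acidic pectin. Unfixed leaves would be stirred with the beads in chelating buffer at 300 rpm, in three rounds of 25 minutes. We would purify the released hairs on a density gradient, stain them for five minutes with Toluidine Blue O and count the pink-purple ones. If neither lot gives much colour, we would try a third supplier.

The change that matters most is to stain for at least an hour. After stirring of this kind, most Col-0 trichomes are clear or faint at five minutes, although they contain acidic pectin and are pink-purple after an hour. Your schedule would have you blaming the beads for that paleness. Five minutes does colour most Col-0 trichomes vortexed three times for 30 seconds, but it does not carry over to stirred ones. The gradient won't help, because the delay occurs with or without it.

1. Divide one harvest of leaves between the two bead lots. Give both the same buffer, the same 75 minutes of stirring and the same purification.
2. Prepare Toluidine Blue O in water. A conventional concentration to begin with is 0.02% (w/v) before mixing.
3. Add 20 µL of dye to 20 µL of each trichome suspension.
4. Keep the mixtures in the dark at room temperature for at least 60 minutes. Stagger the starts so that each has had the same time when you examine it.
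5. Under brightfield, count about 50 trichomes per lot, including any pale ones, and record the pink-purple fraction. Judge the hair itself and disregard adhering clumps. An hour is not guaranteed to colour every last hair, so don't reject a lot over a few pale individuals.
6. For independent confirmation, stain a spare portion with Ruthenium Red. It also detects pectin and needs only its normal time after stirring. Even red staining shows that pectin is present, though it does not exclude some loss during preparation.

Expect pink-purple trichomes at the one-hour reading. If both lots give them, choose your supplier on yield and price.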